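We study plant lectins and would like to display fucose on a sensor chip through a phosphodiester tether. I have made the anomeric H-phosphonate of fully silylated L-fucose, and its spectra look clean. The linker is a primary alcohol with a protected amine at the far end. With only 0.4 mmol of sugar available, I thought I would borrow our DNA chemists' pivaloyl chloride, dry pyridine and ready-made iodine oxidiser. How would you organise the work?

Borrow the pivaloyl chloride, but use 2,6-lutidine as solvent and mix your own oxidiser, because the ready-made kind usually contains pyridine. Silylated deoxysugars readily lose anomeric leaving groups. Pyridine could therefore push out your activated phosphorus group at either stage, leaving a fucosyl pyridinium salt. The methyl groups flanking lutidine's nitrogen discourage this. I am reasoning from a protected azidoarabinose, and fucose is untested, so begin with 0.1 mmol.

Dry that portion from toluene and leave it under vacuum overnight. Take it up in 1.5 mL of dry lutidine with 0.5 mmol of linker, stir for ten minutes, and drip in 0.25–0.45 mmol of pivaloyl chloride. Your DNA colleagues couple within minutes, but you should allow about 22 hours, sampling for ³¹P NMR until conversion is complete.

Next, add 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water at 0 °C. After an hour, quench with thiosulfate in triethylammonium bicarbonate, extract into chloroform and chromatograph with 1% triethylamine in the eluent. Take 40% as a provisional yield, and confirm that the anomeric proton still couples to phosphorus before using the remainder.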